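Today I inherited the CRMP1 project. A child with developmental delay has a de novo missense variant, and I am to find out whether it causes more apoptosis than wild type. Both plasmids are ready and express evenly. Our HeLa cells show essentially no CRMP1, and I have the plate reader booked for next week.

I'll test vector, wild type and variant after either control siRNA or siRNA against any abundant CRMP paralog, checking CRMP2 first. A relative doing the same job could make added wild type toxic, so a simple comparison might hide the variant's harm. I'll normalize to vector within each siRNA group and make sure those cells stay healthy. If only the variant still kills after knockdown, that supports a toxic gain of function, since an inactive protein should resemble vector. Precedent is slim, so I need both arms to see whether masking happens here.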